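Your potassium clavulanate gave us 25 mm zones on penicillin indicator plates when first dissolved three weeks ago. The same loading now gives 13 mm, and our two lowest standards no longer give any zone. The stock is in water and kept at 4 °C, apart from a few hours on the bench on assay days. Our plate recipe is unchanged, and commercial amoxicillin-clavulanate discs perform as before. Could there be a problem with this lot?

The likeliest cause is breakdown of the stock solution rather than a faulty lot. Clavulanate hydrolyses in water, and substantial loss over three weeks at 4 °C is expected, especially with time on the bench. Your initial 25 mm zones show that the powder was active, and the unchanged discs suggest that the plates and indicator are fine.

To confirm, run freshly dissolved powder beside the old stock on one plate, at the same loadings. The fresh solution should give about 25 mm and restore your lowest standards.

For future assays:

- Make the stock on the day, ideally in cold phosphate buffer at pH 6 to 6.5, and keep it on ice.
- If you need to store it, freeze single-use aliquots at −80 °C, as −20 °C is less reliable.
- Keep the powder sealed and desiccated at the label temperature, and let it reach room temperature before opening, because it is very sensitive to moisture.

Repeat any measurements made against the ageing standards, since they will overestimate the clavulanate in your samples.

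If the fresh solution is also weak, check the powder for caking or darkening and try an unopened vial if you have one. Please then send us the lot number, storage details and zone sizes so that we can investigate.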